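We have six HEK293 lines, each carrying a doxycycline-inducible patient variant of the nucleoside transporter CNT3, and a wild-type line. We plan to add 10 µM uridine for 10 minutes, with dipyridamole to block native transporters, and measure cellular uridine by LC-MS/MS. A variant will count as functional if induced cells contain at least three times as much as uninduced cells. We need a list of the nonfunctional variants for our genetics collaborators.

A hasty list could call a weak but working variant dead, because dipyridamole can raise the control signal by a larger factor than the induced signal.

Consider what the instrument sees. Uninduced cells contain their own uridine, B, plus background uptake, P. Induction adds a net amount, T. Mass spectrometry counts all three, so:

Ratio = (B + P + T)/(B + P) = 1 + T/(B + P).

The equilibrative transporters ENT1 and ENT2 carry uridine both ways. Blocking them preserves T, but may also trap B. That explanation is untested, but the arithmetic holds whatever the cause. If T doubles while the control roughly quadruples, as can happen with dipyridamole, the ratio's excess over one halves. A fourfold variant would fall below your cutoff.

Settle the inhibitor before classifying anything:

1. Assign induced and uninduced wild-type cells, in triplicate, to no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR, which blocks ENT1), or 5 µM dipyridamole. Give each condition its own uridine-free blanks.
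2. Equilibrate in sodium-containing uptake buffer for at least 20 minutes at 37 °C.
3. Apply 10 µM uridine with the assigned inhibitor for 10 minutes, omitting uridine from the blanks.
4. Wash four times with ice-cold buffer, lyse in methanol, and normalize to protein from parallel dishes.
5. Inspect the blanks. A rise with inhibitor suggests retained endogenous uridine. Do not subtract them for ratios, since they can be half the control signal and subtraction destabilizes the denominator.
6. Choose the highest reproducible induced/uninduced ratio. Expect NBMPR to do well and no inhibitor to come close, although this rests on one cell system.
7. Set the cutoff from known-good wild-type batches under that condition, then run the variants.

Report residual activity as clearance, (induced rate − uninduced rate)/uridine concentration, after confirming that uptake is linear.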